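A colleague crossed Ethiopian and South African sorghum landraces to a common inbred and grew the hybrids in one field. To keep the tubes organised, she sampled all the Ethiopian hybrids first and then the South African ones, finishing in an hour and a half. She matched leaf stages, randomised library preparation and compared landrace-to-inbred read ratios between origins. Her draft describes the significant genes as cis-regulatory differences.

The draft's conclusion does not follow, because origin is confounded with collection order. Sharing a cell protects a ratio only from influences that scale both alleles equally. If one allele responds more strongly to rising light or temperature, the later group will look different. Ninety minutes outdoors can be enough to shift hundreds of genes, potentially more than differ by origin, although the extent in sorghum is uncertain. Matched stages and randomised libraries cannot undo this.

She should plot ratios against order within each origin. Trends would expose the problem, but flat plots would not exclude it. Adding order to the model cannot reliably rescue groups that never overlap.

She should label the current list confounded and resample, alternating origins and recording order, time, team and position. Any replanting should pair the origins within randomised blocks. She can then fit precision-weighted log2 ratios to origin, block, team and a cubic in order within team, reporting order-responsive genes alongside adjusted and unadjusted origin effects.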